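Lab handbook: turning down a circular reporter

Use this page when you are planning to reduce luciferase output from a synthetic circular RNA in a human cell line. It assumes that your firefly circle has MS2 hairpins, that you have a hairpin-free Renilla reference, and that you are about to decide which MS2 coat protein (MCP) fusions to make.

1. Include CNOT7-MCP and DCP1A-MCP. Each removes over 90% of luciferase output from synthetic circles in cultured human cells, so excluding them for lack of a cap or tail wastes strong repressors.
2. Run YTHDF2-MCP alongside, because rankings must come from your own circle.
3. Divide firefly/Renilla ratios by the Flag-MCP mean. Inactive CNOT7 still represses and would distort the baseline.
4. Repeat without hairpins to expose nonspecific effects. If raw output falls there, reduce the dose and check toxicity.
5. Keep the strongest hairpin-dependent repressor.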